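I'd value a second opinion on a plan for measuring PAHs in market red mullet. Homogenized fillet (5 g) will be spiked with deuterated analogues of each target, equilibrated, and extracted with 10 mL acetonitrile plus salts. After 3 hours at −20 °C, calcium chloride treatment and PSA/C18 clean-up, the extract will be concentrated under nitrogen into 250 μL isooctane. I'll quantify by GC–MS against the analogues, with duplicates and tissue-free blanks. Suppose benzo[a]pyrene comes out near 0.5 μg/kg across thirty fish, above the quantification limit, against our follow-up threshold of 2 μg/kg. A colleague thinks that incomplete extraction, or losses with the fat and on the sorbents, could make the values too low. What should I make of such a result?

Your colleague is right that some benzo[a]pyrene will be lost. It is very lipophilic, so part will leave with the frozen fat or stay on the C18. But its deuterated analogue goes in before extraction and behaves almost identically, so those losses leave the ratio intact. At 0.5 μg/kg, 5 g contains 2.5 ng, giving about 10 ng/mL in the final extract at full recovery. Even 40% recovery leaves about 4 pg per microlitre, which is workable by selected-ion GC–MS. Such losses cost you sensitivity, and your results are above the quantification limit.

What the analogue cannot correct is native compound that stays in the tissue while the spike extracts freely. To turn a true 2 μg/kg into 0.5, the native compound would have to be recovered only a quarter as well as the analogue. That is implausible in homogenized, equilibrated fillet, where PAHs are dissolved in lipid, with no soot-like phase to trap them. The sample holds roughly a few tenths of a gram of fat against 10 mL of acetonitrile, and spike and native compound partition between them alike. A residual mismatch of even 20–30% would only bring you to about 0.6–0.7 μg/kg.

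I'd take the result at face value. With clean blanks and acceptable analogue signals, benzo[a]pyrene in these fillets is about 0.5 μg/kg, roughly a quarter of your threshold, and fish near that value need no follow-up. Low levels also make sense because fish metabolize PAHs efficiently. Report the recovery-corrected values and go ahead with the method as planned.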